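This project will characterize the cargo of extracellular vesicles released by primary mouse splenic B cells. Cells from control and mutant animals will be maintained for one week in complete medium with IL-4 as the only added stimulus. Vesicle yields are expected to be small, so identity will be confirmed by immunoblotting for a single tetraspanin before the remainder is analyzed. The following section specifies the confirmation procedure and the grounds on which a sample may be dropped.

The confirming marker will be CD9. This decision matters more than any other in the procedure, because the tetraspanins cannot stand in for one another. Vesicles from week-long IL-4 cultures dependably show CD9 on a western blot, whereas CD81 and CD63 often go undetected. CD81 becomes strong when cells receive lipopolysaccharide (LPS), and CD63 when they receive LPS together with IL-4. Neither applies here. Choosing CD81 on the strength of its expression on B cells could therefore make successful isolations look empty.

The work will proceed in this order:

1. Cells and debris will be removed by spins of 5 minutes at 250 × g, 15 minutes at 2,000 × g and 30 minutes at 10,000 × g. Vesicles will be pelleted for 70 minutes at 118,000 × g.
2. A blank of cell-free complete medium will accompany the samples throughout, as serum may carry CD9.
3. A trial preparation from each genotype will be used to verify the anti-mouse CD9 antibody and, if less than 10 µg can be spared, to determine the lowest workable load.
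4. About 10 µg of vesicle protein will be separated in non-reducing SDS buffer next to the blank and a cell lysate. Ponceau stain will document loading.
5. A cut near 50 kDa will allow CD9 (about 22–27 kDa) and the debris marker calnexin (about 90 kDa) to be read from the same lane.

A sample will be retained when it shows a distinct CD9 band above the blank and no calnexin. The lysate must be calnexin-positive for that reading to count. Before dropping a sample for absent CD9, we will confirm detection with known positive material. Absent CD81 or CD63 will never be a reason for removal.

Support for the marker pattern is narrow and qualitative, and trace CD81 or CD63 remains possible. The retention rule is conventional and has not been validated against downstream data quality. If the stimulus, duration, animal age or species changes, we will compare all three markers first.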